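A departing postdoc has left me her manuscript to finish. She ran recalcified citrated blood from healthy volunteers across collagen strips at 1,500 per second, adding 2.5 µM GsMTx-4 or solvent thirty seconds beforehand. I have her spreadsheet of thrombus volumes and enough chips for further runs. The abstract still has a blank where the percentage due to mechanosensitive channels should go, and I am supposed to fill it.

Her spreadsheet cannot safely fill that blank. ATP-gated P2X1 helps build thrombi, and her peptide dose suppresses its calcium signal by around 40%, so drug versus solvent may exaggerate the mechanical part.

The essential new comparison is 1 µM NF449 plus GsMTx-4 (NG) against NF449 alone (N). I'll run both beside vehicle (C) and peptide alone for every volunteer, keeping solvent equal. The blank gets 100 × (1 − NG/N), reworded as GsMTx-4 sensitivity with P2X1 blocked. The results section also gets 100 × (N − NG)/C, which uses untreated volume as its denominator.

All this depends on complete blockade. I'll challenge washed, Fura-2-loaded platelets with 10 µM α,β-methylene ATP in the presence of calcium and 0.32 U/mL apyrase, trying each inhibitor separately. NF449 must erase the signal.

The citrate bothers me a little. NF449 should remove roughly a third of the volume, but that is a loose estimate for PPACK blood. If N matches C, I'll look for desensitisation or inactive antagonist before writing anything.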